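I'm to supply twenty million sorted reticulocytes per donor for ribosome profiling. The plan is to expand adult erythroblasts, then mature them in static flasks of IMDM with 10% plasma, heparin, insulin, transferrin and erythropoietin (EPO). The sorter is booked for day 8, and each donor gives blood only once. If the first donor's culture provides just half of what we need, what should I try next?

My reflex would be more growth factor or another feed. Both keep the same underlying formulation. If the restriction lies in the part that I carry over from attempt to attempt, each new attempt inherits it, and eventually I'll decide that the material is poor.

The part I'd carry over is IMDM, and I'd be using up irreplaceable samples on it. Longer IMDM protocols can reach high enucleation, but my harvest day is fixed. By then I should expect only 20–30%, because the base itself can hold maturation back, 10% plasma notwithstanding.

Human plasma-like medium (HPLM) gives over 50% at that point, with more cells, which could close my gap. No one knows which ingredients matter, so I'll replace the whole base. It needs just 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, and with serum I can drop insulin and heparin. I'll refresh on days 3 and 6. Since the evidence is from one group, I'll keep a small, identically supplemented and seeded IMDM culture for the next three donors, and compare reticulocytes per erythroblast seeded.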